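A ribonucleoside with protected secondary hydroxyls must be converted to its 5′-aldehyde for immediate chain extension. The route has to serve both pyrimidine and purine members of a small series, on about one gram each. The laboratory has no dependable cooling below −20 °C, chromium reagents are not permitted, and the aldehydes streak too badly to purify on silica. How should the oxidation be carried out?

I would use Dess–Martin periodinane and take the aldehyde on crude. It needs no deep cooling and works for both pyrimidines and purines. Protect exocyclic amines first, usually with benzoyl on adenine and cytosine and isobutyryl on guanine.

Dissolve the dried nucleoside in dichloromethane at about 0.1 M, add 1.3 to 1.5 equivalents of periodinane at 0 °C, and stir at room temperature for one to three hours. Solid sodium bicarbonate protects acid-sensitive groups. Follow the loss of alcohol by TLC or by NMR of a quenched sample. Dilute with ethyl acetate and stir with cold aqueous thiosulfate and bicarbonate until the layers clear, then wash with brine, dry and concentrate below 30 °C.

These aldehydes hydrate readily, so a small aldehyde signal need not mean failure. Coevaporate two or three times with dry toluene, use the material that day, and purify after the extension. Avoid strong base and prolonged contact with amines, which cause epimerization at C4′ and elimination.

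If the products are polar enough to be lost in the washes, use IBX instead, about three equivalents in acetonitrile at 80 °C for one to two hours. Cooling, filtering and evaporating is the whole workup, which suits acetonides particularly well. Both iodine reagents are energetic, so use a shield and never heat the dry solids.

If the extension uses a stabilized ylide, a one-pot Moffatt oxidation is a good alternative, particularly for a poorly soluble guanosine. Use three equivalents of DCC or EDC with one of pyridine and half an equivalent of trifluoroacetic acid in dry DMSO at room temperature, then add the ylide once the alcohol is consumed.

Try the whole sequence on 50 mg of the uridine and your most awkward purine before committing the grams.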